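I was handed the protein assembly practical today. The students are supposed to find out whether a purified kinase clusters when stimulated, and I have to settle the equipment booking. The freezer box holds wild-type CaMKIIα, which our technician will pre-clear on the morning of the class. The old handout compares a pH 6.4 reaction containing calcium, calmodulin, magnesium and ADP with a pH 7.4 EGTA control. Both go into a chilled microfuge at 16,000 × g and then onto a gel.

My first question is whether the clusters will actually reach the pellet. If they stayed suspended, the class would mistake poor recovery for a lack of assembly. I would worry about that with pure CaMKIIβ, since its clusters sediment slowly, presumably from being smaller or more loosely packed. In that case I would book the ultracentrifuge for a 30 min collection at 100,000 × g.

But the box contains α, and α makes clusters that a microfuge brings down while free holoenzymes stay in solution. A harder collection would add background and a queue without helping the students answer their question. The handout can stand.

I will book the chilled microfuges and have each pair spin equal volumes at 16,000 × g for 30 min at 4 °C. They will resuspend each pellet to the starting volume, load it beside its supernatant and divide the pellet signal by the sum of the two. Their reports should give that fraction for both tubes, together with the stimulated-to-control ratio.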